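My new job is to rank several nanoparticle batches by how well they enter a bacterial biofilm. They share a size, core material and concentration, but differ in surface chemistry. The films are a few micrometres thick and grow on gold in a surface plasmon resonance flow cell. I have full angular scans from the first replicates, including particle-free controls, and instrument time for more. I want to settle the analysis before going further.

My instinct is to rank by angle shift, but what would that measure? The plasmon reaches only the lowest 300–400 nm. Particles there push the angle up, while a loosening film pulls it down. For something like eight hours, good and poor penetrators could all show a falling angle, and I might wrongly conclude that none got in or that the film detached.

Dip depth should separate them sooner. Scattering and absorption close to the gold raise the reflectivity at the minimum, even while the angle declines. That will be my main readout.

First I'll fit the region around every minimum for angle θ and reflectivity R, avoiding any rescaling that hides depth changes. During growth, I expect θ to climb and R to rise slightly and subside. I'll inject when both are level and call that time t₀.

Next I'll plot ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀) over time, with the control changes subtracted. My ranking comes from how far and how quickly ΔR rises, counting only lasting increases beyond control and replicate scatter. I'll also plot ΔR against Δθ, where weak interaction runs horizontally and penetration moves upward, whatever the early slope. New runs should last 24–48 hours, since θ eventually exceeding baseline would support accumulation at the bottom.

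Could I track the waveguide feature instead? In films this thin it may be faint and disappear as the total internal reflection edge rounds. Maturation rounds that edge too, so rounding cannot prove uptake.

As a check, I'll fit a Fresnel model with basal and bulk layers and look for an increased basal imaginary index, expecting poor fits in heterogeneous films. I also need confocal depth measurements, because restructuring can raise R, and small or plain silica particles might enter without changing it. With evidence from only one species and particle design, I must establish our timings myself.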